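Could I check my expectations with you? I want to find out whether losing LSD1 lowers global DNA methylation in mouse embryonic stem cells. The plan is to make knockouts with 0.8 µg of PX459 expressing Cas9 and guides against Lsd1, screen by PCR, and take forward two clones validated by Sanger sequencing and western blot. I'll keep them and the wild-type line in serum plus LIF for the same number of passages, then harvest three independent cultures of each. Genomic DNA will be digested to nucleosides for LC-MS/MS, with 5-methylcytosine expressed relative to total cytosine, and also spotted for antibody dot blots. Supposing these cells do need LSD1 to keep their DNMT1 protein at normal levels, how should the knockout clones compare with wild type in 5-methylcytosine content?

I'll work forward from DNMT1, which copies CpG methylation onto new strands after replication. If losing LSD1 lowers its level, maintenance should become less complete, and these rapidly dividing cells should lose methylation. Serum plus LIF keeps wild-type methylation high, so there is plenty of room to see a fall.

Could off-target cutting produce the difference instead? It would have to disrupt one of the relatively few genes controlling global methylation, probably on both alleles, in both clones. Shared guides could share an off-target site, but with reasonably specific guides and transient PX459 expression, I consider that unlikely. Agreement between two independent, validated clones would fit LSD1 loss much better.

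I also wonder whether DNMT3A and DNMT3B, both active in serum, could hide the effect. They would have to replace nearly every missed mark at each division. They cannot compensate for complete DNMT1 loss, so with a substantial reduction I expect them to cushion the decline and help set a lower plateau. Expanding the clones should provide enough divisions for that decline to appear.

So I expect both knockout clones to contain less 5-methylcytosine than wild type. As a rough guide, wild type should have 3 to 4% of its cytosines methylated, with the knockouts showing a partial loss whose size depends on how much DNMT1 remains. LC-MS/MS should give a lower ratio, and the dot blots should show weaker signal at equal DNA loading. Your plan is suited to detecting that.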